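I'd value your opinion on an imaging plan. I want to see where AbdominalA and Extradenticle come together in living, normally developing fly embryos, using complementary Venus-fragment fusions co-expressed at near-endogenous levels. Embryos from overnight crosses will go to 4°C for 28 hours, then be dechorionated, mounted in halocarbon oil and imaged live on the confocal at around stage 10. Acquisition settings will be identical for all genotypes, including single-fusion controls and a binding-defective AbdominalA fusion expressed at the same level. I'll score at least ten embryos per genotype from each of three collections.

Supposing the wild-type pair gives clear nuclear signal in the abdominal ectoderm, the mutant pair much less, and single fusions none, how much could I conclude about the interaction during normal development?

The 28 hours at 4°C catches my eye first. That hold nearly stops development while reconstituted Venus matures. Could it leave you imaging damaged tissue? It would have to disrupt most embryos while leaving them looking like normal stage 10. The youngest embryos are cold-sensitive, but those past gastrulation generally tolerate about a day of chilling and resume development, and those are the ones you will score. Dead or badly affected embryos are recognisable during staging. All genotypes also share the treatment, so cold injury would not readily explain a bright wild-type pair beside a dim mutant pair. I'd keep that step.

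The controls then carry the interpretation. Blank single fusions show that signal requires both halves, and the much weaker, equally expressed mutant argues against Venus self-assembly as the main source.

You could reasonably conclude that AbdominalA and Extradenticle associate specifically in abdominal ectoderm nuclei of living embryos at near-normal levels. That is good evidence for the interaction in normal development, with the signal marking complexes formed by around stage 10.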